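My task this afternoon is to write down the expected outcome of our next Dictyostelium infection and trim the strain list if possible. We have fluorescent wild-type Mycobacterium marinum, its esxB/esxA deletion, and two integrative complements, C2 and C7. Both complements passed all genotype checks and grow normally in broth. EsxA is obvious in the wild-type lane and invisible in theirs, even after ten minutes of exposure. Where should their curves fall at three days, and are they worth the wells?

I expect both curves near wild type, and both clones stay. Intracellular growth seems to require less EsxA than a western can reveal, so predicting from those empty lanes could put me off by almost the whole distance between mutant and wild type.

Support for this is sparse, so I will test it in three independent infections with similar starting loads. From 72-hour fluorescence fold changes, I will compute (complement − mutant)/(wild type − mutant) and report both clones. Values consistently near one will mean that growth is restored, whatever the blot shows.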